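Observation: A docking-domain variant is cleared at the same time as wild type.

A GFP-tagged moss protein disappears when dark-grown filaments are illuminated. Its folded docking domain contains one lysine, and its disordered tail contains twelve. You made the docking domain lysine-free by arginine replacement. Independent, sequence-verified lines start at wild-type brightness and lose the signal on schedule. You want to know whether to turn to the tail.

Interpretation: Yes, move on to the tail. Normal clearance can mislead when a construct carries many substitutions in one folded domain, because some may cancel the stabilizing effect of another. Your docking domain has only one lysine, so the construct is already a single-site mutant. There are no accompanying substitutions to hide its effect and nothing to subdivide. The ordinary reading holds: this lysine is not required for light-induced clearance, although it could act redundantly with others.

Next steps: Replace the tail lysines with arginine as a block in the wild-type protein. Blocks can reveal redundant sites and are probably safer in disordered regions than in folded ones. Record brightness before illumination, then score the fraction of comparable cells retaining signal in each independent line, alongside wild type.

If the tail mutant persists, divide its substitutions into smaller groups to find those responsible, and confirm that the stabilized protein still localizes correctly. If it does not, test the strongest tail candidates singly and in small combinations, some including the docking-domain lysine.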